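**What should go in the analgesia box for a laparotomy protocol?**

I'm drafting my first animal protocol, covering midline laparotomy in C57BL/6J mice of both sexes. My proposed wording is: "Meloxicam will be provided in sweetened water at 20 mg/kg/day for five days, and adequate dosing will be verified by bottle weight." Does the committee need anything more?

**Top answer**

Change the regimen itself. Mice drinking that amount still drop beneath the estimated therapeutic range before the lights go out. The five-day course also inflames the gut even in healthy animals and leaves some, particularly females, gravely ill. You can't claim that it's safe after surgery.

Agree on doses and perioperative cover with your veterinarian, then try this wording:

"Carprofen in water will be piloted because it provides steadier exposure. Mice will be weighed daily. After day one, plasma drug will be measured in a few of each sex at both lighting transitions. Low evening concentrations or marked weight loss will prompt revision. Because an analgesic advantage is unconfirmed, abdominal pain signs will be scored and breakthrough pain treated. Gut tissue will be examined irrespective of weight."

Don't list one 5 mg/kg subcutaneous meloxicam injection as your sole alternative. It maintains levels for no more than about six hours and can leave laparotomy pain uncontrolled. Nor should you substitute repeated injections, which at 10–20 mg/kg can cause stomach ulcers or prove fatal. Submit the carprofen pilot with a named rescue analgesic.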